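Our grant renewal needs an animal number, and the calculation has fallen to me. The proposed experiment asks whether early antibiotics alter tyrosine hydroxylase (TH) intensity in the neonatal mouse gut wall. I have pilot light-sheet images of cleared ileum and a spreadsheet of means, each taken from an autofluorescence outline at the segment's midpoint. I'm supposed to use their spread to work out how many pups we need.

The required number scales with variance divided by the square of the difference sought, so I need to know what produced this spread. Some midpoints may lack outer muscle and the myenteric plexus that comes away with it. Nobody need have noticed, as the loss can escape the eye and barely shows in micrographs. Other outlines may include intense mesenteric axon bundles, since they were drawn without viewing TH. Both accidents could distort the variance and the apparent effect.

I'll go back to the images under coded names. For each full segment, I'll generate autofluorescence and TH surfaces in 3D, then search all sides for breaks in the muscle coat, checking ambiguous ones slice by slice. I'll retain wall only if its myenteric and submucosal plexuses are both complete, however faint. Then I'll clip off bundles that the TH view shows approaching from outside, remove mucosa and lumen, and recompute summed TH over remaining volume.

Those values go into the power calculation, with an allowance for segments that have no usable wall. There is no established correction factor to apply to the spreadsheet. Running the calculation on both old and new values will show how much the selection matters.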